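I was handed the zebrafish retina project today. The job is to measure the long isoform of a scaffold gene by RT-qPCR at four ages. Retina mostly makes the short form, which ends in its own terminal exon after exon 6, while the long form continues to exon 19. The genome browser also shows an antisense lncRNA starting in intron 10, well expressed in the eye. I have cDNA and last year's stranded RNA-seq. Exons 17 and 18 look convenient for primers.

Signal from late exons can have two sources. One is the long mRNA. The other appears when an antisense promoter also fires forwards, splicing an unannotated first exon onto the remaining host exons, as in mouse cardiac Trdn. Both would give me the same 17–18 product.

So my forward primer belongs upstream of intron 10. I'll amplify from exon 6 into long-specific exon 7, across the splice. I'll also check the stranded reads for a new sense exon beside the lncRNA start, since I don't know whether this fish locus makes one.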